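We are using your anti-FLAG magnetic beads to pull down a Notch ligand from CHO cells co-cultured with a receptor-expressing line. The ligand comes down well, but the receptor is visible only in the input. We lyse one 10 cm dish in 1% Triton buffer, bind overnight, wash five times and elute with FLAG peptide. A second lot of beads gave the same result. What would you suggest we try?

The likeliest explanation is that your receptor antibody detects the part of Notch that gets left behind. Ligand engagement triggers ADAM10 cleavage, so the ligand keeps the ectodomain while the intracellular portion is released. If your antibody or tag is intracellular, reprobe for the ectodomain, using a low-percentage gel for this large fragment. To preserve intact receptor, add an ADAM10 inhibitor such as 5 to 10 µM GI254023X when you mix the cells. DAPT acts too late in the pathway to help.

Next, check your buffers. Binding needs calcium, and chelation also separates the two Notch subunits, so use TBS with 1 to 2 mM CaCl2 throughout and EDTA-free protease inhibitors.

The interaction is also weak and may not survive your protocol. Bind for one to two hours at 4°C, wash three times quickly and elute in sample buffer. If necessary, crosslink the intact cells with 1 mM DTSSP in HEPES saline with calcium for 30 minutes, quench with 20 mM Tris, and reduce the samples before loading.

Since the ligand comes down well, the beads are working. I would compare inhibitor-treated dishes with and without crosslinker after two to four hours of confluent contact, including a control without FLAG ligand. If both are negative, confirm engagement by blotting for cleaved Notch without inhibitor, or measure ligand-Fc binding by flow cytometry.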